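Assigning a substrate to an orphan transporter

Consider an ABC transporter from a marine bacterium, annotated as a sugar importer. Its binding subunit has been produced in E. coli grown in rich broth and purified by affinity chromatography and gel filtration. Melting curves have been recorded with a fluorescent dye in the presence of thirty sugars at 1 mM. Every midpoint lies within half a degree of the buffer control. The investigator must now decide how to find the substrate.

Such curves can arise when a protein picks up a metabolite in the host and holds it throughout purification, so that even the control contains a complex. Ordering more sugars would not remedy this. Equilibrium theory suggests that millimolar ligand should stabilise occupied protein further, but in practice a true ligand can give no shift before thorough dialysis and around 10 °C afterwards. The first two steps therefore matter most.

1. Dialyse with strong agitation against about four successive changes of buffer. One bath may fail because released ligand rebinds before escaping.
2. Repeat the original thirty sugars at 1–2 mM with 20–40 µM protein. Then fill any gaps in the class, since annotations seldom identify the exact compound.
3. If nothing responds, unfold the protein in 6 M guanidine hydrochloride, refold through two dialyses and filter. Confirm a cooperative melt, which demonstrates folding but not an empty site, and screen again.
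4. Examine shifts of about 2 °C or more by isothermal titration calorimetry, including related sugars. The largest shift need not mark the tightest binder.
5. Inspect the fitted stoichiometry, which should approach one if concentrations are accurate. A much lower value suggests residual ligand or inactive protein, so strip further and see whether it rises. A fall in the baseline melting temperature also supports removal.
6. Turn to other compound classes if the stripped protein stays unresponsive.

This advice rests on few proteins, and how often retained ligand explains a negative screen is unknown. Occupancy is inferred from the recovery of binding, although mass spectrometry can test it directly. It is less of a concern when binding is weak or when neither host nor medium provides a ligand. Failure even after refolding leaves open an untested compound, persistent occupancy or incorrect folding.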